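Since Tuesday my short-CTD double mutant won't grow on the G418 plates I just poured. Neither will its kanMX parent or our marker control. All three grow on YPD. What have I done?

It's almost certainly the plates, and my first guess is too much G418. Your parent and marker control fail too, so there's no reason to blame the short CTD or remake the strain.

Check the stock label and your arithmetic first. The usual final concentration is 200 µg/mL for budding yeast in YPD, or 100 µg/mL for fission yeast in YES. For 200 µg/mL, you need 4 mL of a 50 mg/mL stock per litre. Look for a tenfold slip, a more concentrated stock than usual, or a litre's dose added to a smaller bottle. If the powder is a new lot, check its stated potency too.

The next possibility is the wrong tube, since kanMX won't protect against hygromycin or nourseothricin. After that comes a mistake in the base medium, such as leaving out the glucose, which is still possible if your working YPD plates came from another batch. Adding G418 to overly hot agar wouldn't explain this, because losing the drug would let everything grow.

The quickest way to sort it out is to make one fresh batch of YPD agar, cool it to about 55 °C and split it three ways: no drug, your G418 at the recalculated dose, and a colleague's working G418. Streak your three strains and a strain without kanMX from fresh growth onto each, plus one of the suspect plates, and give them two to three days.

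If both new drug batches select properly, the original pour was wrong and you can bin it. If only the borrowed drug works, replace your stock. If the drug-free plates fail, check the ingredients. Should both drugs kill everything, try 50, 100 and 200 µg/mL with a control fresh from the freezer, and use the lowest dose that cleanly stops the unmarked strain.

Meanwhile, keep working from YPD, as an integrated kanMX marker is stable without selection. Next time, leave a couple of plates from each pour drug-free as a check.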